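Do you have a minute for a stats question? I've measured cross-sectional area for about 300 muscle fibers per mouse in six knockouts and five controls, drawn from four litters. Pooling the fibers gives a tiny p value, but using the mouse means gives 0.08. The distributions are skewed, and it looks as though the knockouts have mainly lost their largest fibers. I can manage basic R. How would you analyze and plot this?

Use the mouse as your unit, so 0.08 is the valid result for mean area. Pooling treats 3,300 related fibers as independent and greatly overstates the evidence. Your result is inconclusive, so report the difference with its confidence interval.

To account for litter, use lme4 and lmerTest to fit lmer(log(area) ~ genotype + litter + (1 | mouse), data = d), with litter as a factor and unique mouse IDs. Add sex if it varies. Logging handles the skew, and exponentiating the genotype coefficient gives a ratio of geometric means. Expect a p value broadly like your present one unless litters differ substantially.

To test the loss of large fibers, calculate each mouse's 90th percentile and fit lm(p90 ~ genotype + litter, data = mice). Choose that one measure and label it exploratory, since the data suggested it. If few litters contain both genotypes, use Welch's t test and acknowledge the confounding. Avoid a pooled Kolmogorov-Smirnov test, which repeats the independence problem.

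Plot a thin cumulative distribution curve for each mouse with stat_ecdf in ggplot2, colored by genotype, beside dot plots of the eleven means and 90th percentiles.

The largest fibers in most mouse limb muscles are type IIb, so check that you sampled matching regions, then stain for fiber type to distinguish IIb shrinkage from a type switch.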